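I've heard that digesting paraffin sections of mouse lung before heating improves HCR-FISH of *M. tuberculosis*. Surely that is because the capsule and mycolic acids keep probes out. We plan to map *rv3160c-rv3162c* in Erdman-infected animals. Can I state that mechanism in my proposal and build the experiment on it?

Offer it only as a hypothesis, because the treatment might instead unmask crosslinked RNA. You can build on the effect itself: pretreatment exposes bacilli that heating alone overlooks and makes single operons detectable.

Since outcomes depend on the lab, test your routine enzymes against an mRNA you know is expressed. If you get rRNA but little message, apply amylase/pullulanase, SDS, proteinase K, achromopeptidase, HCl, trehalose dimycolate hydrolase/lysin B and lysozyme, under RNase inhibition, before retrieval. Confirm the gain on a neighboring section, and justify the proposal by improved detection.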